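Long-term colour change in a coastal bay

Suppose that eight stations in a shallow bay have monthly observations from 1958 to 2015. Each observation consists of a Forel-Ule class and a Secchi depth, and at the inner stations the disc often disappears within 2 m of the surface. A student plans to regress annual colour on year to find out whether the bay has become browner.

Before fitting the line, establish whether the brown classes appear throughout the record. The colour scale is made of the Forel set, running from blue to green as classes 1-11, and the Ule set, running from yellowish to brown as classes 12-21. Historical series can lack the upper set for years despite turbid water. A regression spanning the end of such a period risks presenting a change of method as browning. The pattern is known from limited coastal evidence, and how widespread it is has not been established.

Ordinary quality checks miss it. Every class can be legitimate, and colour can still correlate with Secchi depth. Use the following procedure.

1. Discard values outside the scale.
2. For each year, and each programme if there are several, count the samples with a Secchi depth of 2 m or less. Then count how many of these are class 12 or higher.
3. Locate the start of consistent high readings. An isolated earlier year does not mark routine use of the full scale.
4. Interpret the counts. High classes throughout make a missing Ule set unlikely. Years with few turbid samples say little, since clear seawater is not expected to reach those classes. Years of plentiful turbid samples with almost no high classes form a suspect period.
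5. Search for equipment records covering that period. Silence in a log is not evidence of unchanged equipment.

Infrequent use of the Ule set is one possible cause. Greener turbid water, perhaps with different blooms, is another. The counts cannot choose between them, and the size of any bias is unknown.

A workable response is to analyse Secchi depth instead. It measures clarity and cannot demonstrate browning. Inspect its resolution, as whole-metre entries can conceal change at stations reading only 1-2 m.

Because this student needs colour, the first thing to try is a fit with and without the entire suspect period. Exclusion may discard a real change and does not validate the remaining years. If a gap appears and documents do not settle it, the student should report both fits and call the trend across the boundary unresolved.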